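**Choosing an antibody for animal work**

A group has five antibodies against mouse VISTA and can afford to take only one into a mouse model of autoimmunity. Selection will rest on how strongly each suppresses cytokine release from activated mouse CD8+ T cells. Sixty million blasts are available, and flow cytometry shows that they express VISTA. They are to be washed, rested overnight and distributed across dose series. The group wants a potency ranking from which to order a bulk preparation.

Resuspend the washed cells at no less than about 3 × 10⁶/mL, and maintain that concentration through dosing. The largest permissible volume equals the live count divided by this density, here 20 mL, including any added antibody. A conventional rest at 1 × 10⁶/mL lets surface VISTA disappear within 24 hours, although dense cultures preserve it for at least 72. Rankings from depleted cells would reflect noise or off-target activity, and a useful candidate could be discarded.

Use 96-well plates with 6 × 10⁵ cells in a final 200 µL for every antibody and dose. Monitor survival, and replace spent medium volume for volume. Since the threshold derives from one laboratory, first try 0.5, 1, 2, 3 and 5 × 10⁶/mL and adopt the lowest density that sustains both staining and viability.

Reserve untreated wells on each plate, because bound candidates may mask the detection reagent. Stain against an isotype control before reseeding, after a day and at the endpoint. Fit dose-response curves and compare potencies only for plates that retained VISTA, and repeat the others before placing the order.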